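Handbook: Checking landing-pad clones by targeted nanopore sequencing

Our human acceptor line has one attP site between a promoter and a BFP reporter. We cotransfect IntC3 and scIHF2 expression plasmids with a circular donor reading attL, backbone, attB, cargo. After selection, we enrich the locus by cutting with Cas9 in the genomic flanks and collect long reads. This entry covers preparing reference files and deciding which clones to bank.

1. Build the main reference by opening the donor at attL and pasting the entire plasmid into the pad:

   flank – promoter – attP – backbone – unused attB – cargo – attL – BFP – flank.

   Although attB is the natural partner of attP, IntC3 favors attL in such donors and leaves the backbone in place. The exchange is POP′ × BOP′ → POP′ + BOP′, so annotate no attR. Against a reference opened at attB, good reads would split and look rearranged.

2. Add references for the empty pad and the competing products, because an aligner can only choose among what you supply. Between promoter and BFP, whole-plasmid entry through attB gives attR – cargo – attL – backbone – attL. A backbone-free circle gives attR – cargo – attL.

3. Check the marker against the main reference. A promoterless gene behind attB ends up a backbone's length from the pad promoter, so consider an independently driven marker. Survival and color cannot identify the route.

4. Subclone candidates and align their reads to all references together. Require reads anchored in genomic flanks, since leftover or randomly integrated donor also matches the insert.

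5. Inspect both junction sequences and the internal order. If coverage is poor, sequence promoter-to-backbone and cargo-end-to-BFP PCR products, and amplify across the unused attB. The BFP junction alone is insufficient because the backbone-free product shares it.

6. Check copy number with a Southern fragment extending into the flank, as enrichment can miss donor copies elsewhere.

7. Record whether the structure suits the project. Backbone removal needs its own verified Cre or Flp step, and entry through attB calls for a donor without attL.

8. Tally routes across independent clones, because evidence for the preference is limited to selected cells at one locus in one line. If all n agree, the one-sided 95% lower bound on that route's frequency is 0.05^(1/n). Recheck after changing the integrase, target site or cofactor.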